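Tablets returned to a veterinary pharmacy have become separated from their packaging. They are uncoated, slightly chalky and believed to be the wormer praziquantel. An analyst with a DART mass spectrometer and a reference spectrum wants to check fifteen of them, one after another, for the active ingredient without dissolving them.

The spectrum needs only molecules desorbed by hot gas, yet that gas also strips dust from a bare tablet. Dust caught in the inlet keeps producing ions, potentially rivalling the next tablet's signal. It follows that each tablet needs a porous wrapper that releases vapour and retains grains.

Fold 7 cm filter paper twice into a cone, seat the tablet in its tip, and clamp it closed with the tip centred in the stream. Start with positive mode, 300 °C helium, a 350 V grid and 30 seconds. Verify that an empty cone reads clean between tablets.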